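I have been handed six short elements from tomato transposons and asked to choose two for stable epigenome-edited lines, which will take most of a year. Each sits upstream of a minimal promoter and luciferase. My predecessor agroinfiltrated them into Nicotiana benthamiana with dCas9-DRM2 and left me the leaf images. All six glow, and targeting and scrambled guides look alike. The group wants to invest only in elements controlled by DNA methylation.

I cannot drop any yet. The leaf may methylate incoming T-DNA itself, leaving DRM2 little to add, so even an element that needs methylation could look indifferent. I need to try taking methylation away.

I will repeat the infiltrations with dCas9 fused to the human TET1 catalytic domain, using dead TET1 and dCas9 alone to expose binding effects. Editing seems local, so central and terminal guides each get their own patch, beside a scrambled guide on the same leaf. The bare minimal promoter and a methylation-independent element should stay steady.

For each plant, I will divide the targeting/scrambled ratio for active TET1 by that for dead TET1, then test the logs against zero. A quotient below one means methylation supports activity, and one above one means repression.

Host methylation is only an inference from one element, and our DRM2 could simply be weak. I will therefore bisulfite sequence scrambled and targeted reporters, trusting a null only where methylation moved. If the leaf seems saturated, tests of added methylation go to budding yeast, which has none. Then I can choose two.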